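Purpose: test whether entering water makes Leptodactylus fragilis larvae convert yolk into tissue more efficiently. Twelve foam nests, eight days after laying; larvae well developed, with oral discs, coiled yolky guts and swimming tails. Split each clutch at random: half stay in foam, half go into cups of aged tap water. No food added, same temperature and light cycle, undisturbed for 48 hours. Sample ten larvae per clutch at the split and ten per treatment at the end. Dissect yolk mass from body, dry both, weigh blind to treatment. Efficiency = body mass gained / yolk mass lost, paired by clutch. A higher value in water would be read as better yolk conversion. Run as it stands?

For this ratio to measure yolk conversion, the groups must start alike, the masses must be comparable, and yolk must be the only source of new tissue. Random splitting within clutches covers the first requirement. Drying removes differences in water uptake, and blind weighing protects the readings. Any gut wall removed with the yolk will blur the compartments, although faster gut growth in water would tend to understate its advantage.

The third requirement rests only on "no food added." These larvae have oral discs, coiled guts and swimming tails, so they may well be able to feed while still carrying yolk. What could they eat? Aged tap water should offer little, but the design appears to leave siblings together, unobserved, for 48 hours. A larva that dies can be scavenged without leaving an obvious trace. Meanwhile, the other group sits in protein-containing foam that may also be edible.

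Feeding would distort both terms. Assimilated food adds body mass, while food still in the gut is weighed as yolk and reduces the apparent loss. Both raise the calculated efficiency. The amounts need not be trivial: one carcass shared among ten larvae supplies about a tenth of each one's mass, which could rival two days' growth.

Eating foam would favour the nest group, so it could hide an advantage in water but would not create one. Scavenging by freely swimming larvae, however, could produce exactly the predicted result with no change in yolk conversion. Pairing and blinding would not reveal it.

I would not run it as it stands. House the water larvae singly in clean cups so that they cannot eat siblings, and inspect guts from both treatments for ingested material before drying. A higher value in water would then support better conversion, while an equal or lower value would remain ambiguous because foam feeding is still possible.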